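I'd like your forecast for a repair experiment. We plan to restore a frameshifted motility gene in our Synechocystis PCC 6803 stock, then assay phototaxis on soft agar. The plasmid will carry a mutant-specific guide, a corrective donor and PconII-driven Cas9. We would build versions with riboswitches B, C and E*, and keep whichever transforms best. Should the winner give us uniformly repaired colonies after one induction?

Your contest measures only how well cells tolerate the tool while it is switched off. A test like that can favour a tool that hardly works, since doing nothing is the easiest way to do no harm. All your entrants also share the same limit on output, so none may be able to complete a task involving many copies.

Repair here means rewriting about twenty chromosomes. PconII edits poorly with each of those three switches, probably because too little Cas9 appears on induction. The evidence is limited, but I would expect your winner to give few uniformly repaired colonies. If you went straight to phototaxis, you might wrongly decide that the frameshift wasn't responsible for the defect.

Raise the supply and let a tight switch contain it. Build Ptrc with its 5′ UTR and the constant region, followed by riboswitch B and untagged Cas9. Drop C, whose low output comes with substantial leak. Then judge the construct on both sides: it should give plentiful transformants compared with a control lacking Cas9 expression, and heavy killing with repaired survivors on 0.25 mM theophylline.

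Genotype green colonies after 10–14 days, restreaking any that retain the frameshift on inducer. Have PnrsB driving LVA-tagged MazF on the plasmid, cure on nickel, and take only confirmed plasmid-free colonies into the motility assay.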